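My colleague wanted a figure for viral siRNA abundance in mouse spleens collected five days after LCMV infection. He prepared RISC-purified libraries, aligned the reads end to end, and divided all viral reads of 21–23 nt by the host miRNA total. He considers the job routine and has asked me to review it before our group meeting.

His figure may be inflated. LCMV 5′ ends produce abundant, largely Dicer-independent fragments that copurify with RISC. They peak at 20 nt but extend into his window, and end-to-end alignment obscures their distinguishing non-templated G.

He should realign locally, allowing three soft-clipped bases and counting them toward length. Reads starting at a terminus with that extra 5′ G belong in a separate tally. Other terminal reads should stay, because likely siRNAs concentrate there. Since exclusion could remove some real siRNAs, he should present 21–23-nt reads per million miRNA reads both ways.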